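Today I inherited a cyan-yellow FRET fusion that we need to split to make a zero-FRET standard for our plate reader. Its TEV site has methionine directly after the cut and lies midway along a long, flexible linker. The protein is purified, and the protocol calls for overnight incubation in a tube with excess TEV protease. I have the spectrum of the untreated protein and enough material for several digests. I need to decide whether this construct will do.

Rejecting this construct on sight because of its methionine would waste a round of cloning. That residue becomes a serious problem when cleavage is already slow, as it can be inside cells where protease is limited and the site abuts a folded domain. There I would keep glycine and add a charged spacer after the site.

My substrate, however, is purified and gets excess enzyme all night, with flexible linker on either side of the site. TEV tolerates methionine under such conditions, and a moderate loss of rate should make little difference to the endpoint.

I will therefore follow the protocol as written. I will incubate one aliquot with protease and one without, then measure FRET efficiency in both, correcting for bleed-through and direct acceptor excitation. One minus the ratio of treated to untreated efficiency estimates the fraction cleaved, and I expect it to be close to one. As with any digest, I will run a gel. Once the full-length band is gone, I can use the material as our standard.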